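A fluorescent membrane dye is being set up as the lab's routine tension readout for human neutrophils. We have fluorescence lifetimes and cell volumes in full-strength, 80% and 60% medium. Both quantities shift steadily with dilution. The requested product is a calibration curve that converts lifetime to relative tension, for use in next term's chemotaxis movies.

Calibrate against measured tether forces, and hold off on the curve until you have them. Neutrophil folds can apparently release area without a lasting tension increase, so your three media could represent a single tension.

1. Calculate A/A₀ = (V/V₀)^(2/3) for each medium. Demand well below the roughly 100% area reserve suggests unchanged force, however low the baseline.

2. Record force and lifetime in the same cells before and after exchange, adding an isotonic sham to control for flow.

3. Compute relative apparent tension as (F_after/F_before)², assuming constant bending rigidity. Attach confidence intervals to see whether the standards really differ.

4. If force stays flat, do not fit the curve. The dye may be reporting other changes, such as lipid packing, and every movie would inherit the error.

5. Seek usable standards at stronger dilutions, checking cell integrity. Cross-check the dye with a nonosmotic perturbation to expose osmotic artifacts.

Labs differ on whether mild swelling raises tension, so let your own paired measurements decide.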